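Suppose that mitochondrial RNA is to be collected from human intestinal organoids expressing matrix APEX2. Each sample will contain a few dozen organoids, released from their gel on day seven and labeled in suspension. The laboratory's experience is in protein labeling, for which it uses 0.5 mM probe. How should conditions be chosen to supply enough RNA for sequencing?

The task moves a familiar reaction onto an unfamiliar substrate. Because substrates differ in reactivity, the accustomed dose may mark too little, yet driving the reaction harder may mark bystanders. Amount and accuracy therefore need separate measurements. Here, too little labeling would waste precious organoids, and indiscriminate labeling would assign outside transcripts to mitochondria.

Which probe escapes this dilemma has to be learned by experiment. In HEK293T cells, both biotin-aniline and biotin-phenol recover more RNA at 5 mM than at 0.5 mM, but only biotin-aniline remains specific. Organoids may differ in penetration and tolerance, so treat 5 mM biotin-aniline as the starting candidate and run 0.5 mM beside it. Incubate for 30 minutes at 37°C, expose to 1 mM peroxide for 10 seconds, quench and extract. Retain 5 mM if RT-qPCR shows more mitochondrial RNA recovered and an undiminished ratio of mitochondrial to nuclear recovery.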